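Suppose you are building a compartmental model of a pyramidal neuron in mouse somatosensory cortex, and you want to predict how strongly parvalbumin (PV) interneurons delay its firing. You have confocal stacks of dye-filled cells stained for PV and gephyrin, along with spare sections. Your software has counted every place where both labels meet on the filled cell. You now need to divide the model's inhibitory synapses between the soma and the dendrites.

Your prediction will inherit any error in that division, so we begin with the counts. Gephyrin is undetectable at roughly a fifth to a third of PV synapses on the soma, but at only about a tenth on dendrites. Call those missed fractions s and d. Then:

observed soma/dendrite ratio = true ratio × (1 − s)/(1 − d).

Your ratio will be about 10–25% too low, and the model will have too little inhibition near the site where spikes begin. A sharper microscope will not rescue a rule that excludes real synapses.

So go back to the spare tissue. First, alongside the fill and PV, stain for synapsin and the GABA-A receptor α1 subunit. Touching alone would admit boutons that are merely passing by.

Second, score a synapse when a PV bouton touches the cell, contains synapsin, and faces an α1 punctum on that cell's surface in three dimensions. Begin with an edge-to-edge gap of at most 0.15 µm. If you keep gephyrin, use it only to describe synapses you have already accepted.

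Third, set size and intensity thresholds against background, and vary them. Report both total and receptor-confirmed contacts for each cell and compartment.

Fourth, shift the receptor channel and recount to estimate chance appositions.

Fifth, and do not skip this, measure what you miss on soma and dendrites separately. Identify a subset of synapses independently, ideally by electron microscopy, and find the fraction your rule detects. For each compartment:

corrected count = (confirmed count − chance count)/detection rate.

Why not simply adjust the old counts with my round figures? They rest on few mice, and cells vary widely. Nor is α1 known to catch everything, so validate it in your confocal images and consider γ2 if subunit composition varies. Then put the corrected counts into your model, and see whether the predicted delay holds across their uncertainty.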